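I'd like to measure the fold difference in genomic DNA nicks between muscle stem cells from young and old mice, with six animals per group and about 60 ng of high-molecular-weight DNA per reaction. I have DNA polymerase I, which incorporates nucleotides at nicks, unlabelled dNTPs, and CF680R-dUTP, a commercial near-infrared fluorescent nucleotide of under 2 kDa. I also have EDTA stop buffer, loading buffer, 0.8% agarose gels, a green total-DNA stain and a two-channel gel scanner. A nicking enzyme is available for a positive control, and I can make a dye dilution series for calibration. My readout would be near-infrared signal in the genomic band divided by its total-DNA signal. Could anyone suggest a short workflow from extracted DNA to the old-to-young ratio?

The shortest route would be to label, stop, run the gel and scan, trusting electrophoresis to remove unused nucleotide. Let's see whether that holds with these reagents.

Polymerase I adds many labels per nick, but with equal, short reaction times that factor should largely cancel between ages. Extraction adds nicks too, although processing the groups together makes that a shared baseline, tending to shrink the ratio. The green stain is spectrally far from the near-infrared dye, so bleed-through is unlikely to matter.

What about the free nucleotide? Being under 2 kDa, it sounds as though it should run far ahead, as a radioactive nucleotide would. But mobility depends on charge relative to drag, and 0.8% agarose barely sieves something that small. A bulky dye adds drag and changes the charge. Xylene cyanol, after all, weighs about 0.5 kDa and runs alongside DNA several kilobases long. I don't know where CF680R-dUTP runs, so overlap with the genomic band is a real risk.

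Would a little overlap matter? Even 1 µM in 20 µl is 20 pmol of dye, whereas 60 ng of DNA with one nick per 50 kb carries about 2 fmol of nicks. A faint tail of free dye could swamp the incorporated label and push the ratio towards one, while a heavily nicked positive control still looked convincing. I am confident that justifies a cleanup.

So label 60 ng from each mouse with one master mix for a short, fixed time, around 15 minutes at 15 °C, alongside the nicked control and a no-polymerase reaction containing both DNA and dye. Stop with EDTA, then remove free nucleotide with a gel-filtration spin column before loading. Run, stain and scan, using the dye series to confirm linear detection. The no-polymerase band should be essentially dark in the near-infrared.

Divide near-infrared by green signal for each band, which also corrects for column losses, and subtract the no-polymerase value. Report the mean of the six old mice over that of the six young, with a confidence interval based on animals.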